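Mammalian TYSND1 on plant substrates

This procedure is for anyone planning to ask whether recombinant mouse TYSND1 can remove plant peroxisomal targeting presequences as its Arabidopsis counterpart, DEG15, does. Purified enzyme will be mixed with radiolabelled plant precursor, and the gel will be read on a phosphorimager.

Most people would start with the malate dehydrogenase precursor alone, but an unrelated protease reportedly cleaves it correctly too.

1. Add thiolase and citrate synthase precursors. Arabidopsis DEG15 from E. coli reportedly cuts only malate dehydrogenase among these three, so TYSND1 needs checking.
2. Run buffer and inactive TYSND1 to reveal background cleavage.
3. Before interpreting a negative, confirm that non-denatured wild-type Arabidopsis cotyledon extract processes that precursor and deg15 extract does not. Otherwise the substrate may be at fault.
4. Proceed with preparations that mature all three while buffer and inactive enzyme mature none.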